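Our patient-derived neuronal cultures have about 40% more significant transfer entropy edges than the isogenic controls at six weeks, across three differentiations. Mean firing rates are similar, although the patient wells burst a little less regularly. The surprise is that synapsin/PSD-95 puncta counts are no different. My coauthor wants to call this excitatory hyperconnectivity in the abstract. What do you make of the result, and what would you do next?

I'd keep "excitatory hyperconnectivity" out of the abstract. Transfer entropy measures predictability and also rewards a spike that predicts silence, whether through inhibition or between unconnected excitatory neurons. My first suspect is the altered bursting, which can change edge counts at identical mean rates. Unchanged puncta fit that explanation, though they also leave room for stronger or fewer silent synapses.

I would work in this order:

1. Match recording duration, active unit numbers and spike counts, and compare edge density within each differentiation.
2. Split edges by the sign of their lagged correlation, and see whether the excess is among positive pairs. The wrong lag can make real synapses look negative, so take the sign at each correlogram's peak using 1 ms bins, checking this unproven combination in simulations.
3. Retest against surrogates jittered by about 10 to 20 ms, preserving burst envelopes, then repeat with network bursts excluded. If the gap disappears, shared bursting is the likely explanation.
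4. Check surviving edges for correlogram peaks at roughly 1 to 5 ms, and compare effect sizes, since significance also reflects detection power.
5. If the difference holds, record miniature EPSCs and IPSCs. Larger EPSCs would suggest stronger synapses, more frequent ones more active synapses or increased release, and reduced IPSCs disinhibition. Paired recordings would test connection probability directly.

For now, you could write, "Patient-derived cultures showed approximately 40% more significant transfer entropy edges, with no detectable difference in mean firing rate or excitatory synaptic puncta counts."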